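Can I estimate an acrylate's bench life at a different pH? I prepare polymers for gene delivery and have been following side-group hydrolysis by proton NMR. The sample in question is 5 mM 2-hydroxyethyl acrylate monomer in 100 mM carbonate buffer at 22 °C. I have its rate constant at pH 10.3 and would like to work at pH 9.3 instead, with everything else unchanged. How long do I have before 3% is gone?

Yes, the usual scaling works. Your new rate constant k is one tenth of the old one, and a fresh solution reaches 3% loss at −ln(0.97)/k, or about 0.030/k.

That shortcut fails for polymers of 2-(dimethylamino)ethyl acrylate, whose esters sit among amino groups. Mild acid protects them much less than predicted, and their fast and slow phases need separate rates at the storage pH. Your sample is a dilute, uncharged monomer in excess alkaline buffer. It has no neighbouring amines and no chain on which charge can build, so go ahead.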